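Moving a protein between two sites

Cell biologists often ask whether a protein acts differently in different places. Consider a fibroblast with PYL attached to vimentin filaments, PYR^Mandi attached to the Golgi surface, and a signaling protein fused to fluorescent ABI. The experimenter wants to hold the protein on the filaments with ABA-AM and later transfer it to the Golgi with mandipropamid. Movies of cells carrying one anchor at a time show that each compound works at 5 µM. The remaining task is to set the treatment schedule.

The telling detail is that PYR^Mandi is a modified ABA receptor, and it now shares a cell with ABA-AM. Although described as insensitive, it recruits ABI weakly at 5 µM, probably because its pocket retains some ABA affinity. PYL cannot compete this away, so some protein would reach the Golgi prematurely. Mandipropamid has no detectable effect on PYL. Testing each anchor with only its own compound reveals none of this asymmetry.

Begin with cells carrying both anchors. Give each compound alone at the high dose, and measure ABI colocalization with both structures before and afterward. Then step ABA-AM down until Golgi recruitment is acceptably small while the filaments still load. At roughly 200 nM, expect less than 10% off-target binding.

For the transfer, apply 200 nM ABA-AM and allow about ten minutes. Release ABI with 20 µM of the antagonist PANMe, then add 200 nM mandipropamid.

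These concentrations rest on a small body of COS-7 work, and the pocket explanation is untested. Watch both sites throughout the sequence to confirm that the doses suit your cells.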